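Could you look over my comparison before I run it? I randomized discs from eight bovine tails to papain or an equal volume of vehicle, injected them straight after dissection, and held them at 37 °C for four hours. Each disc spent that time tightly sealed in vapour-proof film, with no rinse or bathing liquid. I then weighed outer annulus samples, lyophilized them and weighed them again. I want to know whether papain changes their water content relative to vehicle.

Go ahead with papain versus vehicle. That comparison can mislead when discs swell freely in culture medium, because control outer annulus may gain water and make treated tissue look dehydrated. Labs differ on this, so check it with day 0 discs from the same animals if you move to culture. Your discs were sealed with no bath to draw water from, so that concern does not apply.

Calculate water (%) as 100 × (wet − dry)/wet, take the papain minus vehicle difference within each tail, and report the mean with its confidence interval.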